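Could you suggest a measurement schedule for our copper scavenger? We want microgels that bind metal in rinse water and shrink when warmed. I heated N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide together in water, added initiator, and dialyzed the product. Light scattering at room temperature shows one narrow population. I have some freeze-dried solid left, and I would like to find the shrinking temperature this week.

First find out whether your particles contain VCL. You might expect the faster methacrylamide to form a core that acquires a VCL shell, but comonomers with hydrophobic groups near the backbone can exclude VCL. Your recipe may give uniform, nearly pure comonomer particles that never shrink.

1. Record proton NMR of m grams of dry solid in deuterated chloroform with a known amount of benzyl benzoate.
2. Integrate an isolated pyrazole peak above 6 ppm. Comonomer moles are n = n_standard × (I/H)/(I_standard/H_standard), with integrals I and proton counts H.
3. Neglecting crosslinker, VCL moles are v = (m − nM)/139.2, where M is the comonomer's molar mass. Compare n/(n + v) with 0.15.
4. Measure size at 20 and 50 °C. If it stays constant and poly(VCL) signals are missing, skip the ramp.

In that case, switch to a long-spacer pyrazole methacrylate, which should follow its feed. Otherwise, lower the loading or add your comonomer about three minutes after initiation, expecting some enrichment to remain. This guidance rests on few monomers, so measure each new batch.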